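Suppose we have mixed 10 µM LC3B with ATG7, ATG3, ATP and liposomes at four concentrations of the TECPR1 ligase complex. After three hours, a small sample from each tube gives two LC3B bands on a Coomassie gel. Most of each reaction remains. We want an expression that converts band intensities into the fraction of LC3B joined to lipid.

Begin with the pathway. ATG7 converts unmodified LC3B, U, into a soluble AMPylated intermediate, A. Subsequent transfer through ATG3 yields the lipidated form, L. The desired fraction is L/(U + A + L).

Because A can travel with L during electrophoresis, the fast band's share of an unfractionated sample is (A + L)/(U + A + L). It is too high by exactly the AMPylated fraction.

Without ATP, both A and L are zero, so that control reveals nothing about the error. Without ATG3, only L is zero, making A visible. Include this control, but do not subtract its value, since productive reactions may consume A.

We therefore need a property unique to L, and membrane attachment supplies it. Centrifuge the remaining detergent-free reactions at roughly 180,000 × g for 30 minutes. Separate the fractions completely, match their volumes and load equally. The fast pellet band now represents L, giving:

**Fraction lipidated = fast pellet band / sum of LC3B bands in pellet and supernatant.**

This assumes that liposomes sediment fully and free protein does not. Test those assumptions with a fluorescent lipid and a liposome-free reaction, respectively.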